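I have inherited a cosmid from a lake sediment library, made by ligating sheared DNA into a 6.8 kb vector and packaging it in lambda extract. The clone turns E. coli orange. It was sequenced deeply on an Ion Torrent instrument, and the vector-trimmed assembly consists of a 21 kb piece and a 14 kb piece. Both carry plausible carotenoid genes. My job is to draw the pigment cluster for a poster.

First I need long reads from a restreaked clone, assembled into a full circle with the vector left in. I will accept a structure only if reads cross every backbone completely and reach unique DNA on either side.

My reason is that cosmids, like fosmids, can pick up two unrelated fragments separated by two vector copies. Ion Torrent reads are too short to distinguish those copies, and trimming would leave exactly what I was given. The respectable 35 kb total cannot help me. It makes 41.8 kb with one backbone and 48.6 kb with two, and lambda takes about 38 to 52 kb.

I will back up the assembly with an enzyme that cuts only once per backbone, expecting one fragment or two, adding up to the circle's length.

If the pieces meet without vector, I can draw one locus. If vector divides them, I will draw two, classify each separately and subclone to find which gives the colour. For now, the poster gets two gene maps labelled "linkage unknown".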